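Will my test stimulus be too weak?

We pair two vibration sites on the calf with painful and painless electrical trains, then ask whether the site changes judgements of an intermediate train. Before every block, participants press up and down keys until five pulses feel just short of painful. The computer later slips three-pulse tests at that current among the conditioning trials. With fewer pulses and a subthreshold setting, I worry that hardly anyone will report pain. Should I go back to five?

Your participants control the stimulus during calibration, but the computer imposes it at test. That change, perhaps helped by sensitization, can outweigh both your reductions, so even three pulses may hurt roughly three times in four. Resetting the current every block does not remove the bias.

Stay at three pulses or fewer and pilot the real mixed sequence, aiming for about half painful across cues. If you overshoot, try two pulses or a lower calibration target. Those fixes are untested, so pilot again and confirm that the painful conditioning train still hurts.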